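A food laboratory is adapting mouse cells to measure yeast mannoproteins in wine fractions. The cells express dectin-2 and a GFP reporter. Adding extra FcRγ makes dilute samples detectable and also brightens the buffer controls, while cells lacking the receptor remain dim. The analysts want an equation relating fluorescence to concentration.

Write fluorescence as F = f(g(L + S)) + noise, where f saturates, g is adaptor gain, L is added ligand and S represents the culture's own glycans. At L = 0, increasing g raises f(gS), making self-recognition the leading hypothesis.

Blocking binding should therefore lower the blank. Check this in your line using 25 mM mannose against 25 mM galactose, allowing 48 hours for GFP clearance before a 16-hour mock stimulation.

Gain also amplifies variation in S. Consequently, brightness can rise and EC50 fall while transmitted information, the entropy difference H(F) − H(F|L), shrinks.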